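After a month at 4°C, a vial of urokinase precursor can be several times more active than when it was purified. The clot-dissolving enzyme probably cuts its own precursor, and the product's activity is easily mistaken for that of the intact protein.

Refrigerated cattle blood drifts faster. Its neutrophils, short-lived defensive cells, start to die within hours, so tests at the end of the day understate how well they worked in the animal. The mechanisms differ, but both samples keep evolving in conditions chosen to preserve them.

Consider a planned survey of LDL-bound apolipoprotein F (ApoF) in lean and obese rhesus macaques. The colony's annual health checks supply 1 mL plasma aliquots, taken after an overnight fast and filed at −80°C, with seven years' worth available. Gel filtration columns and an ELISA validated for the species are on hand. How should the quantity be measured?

Once again, a long cold interval precedes the assay, allowing an early form to give way to a later one. ApoF on LDL may be disappearing as the precursor and the healthy cells do. Older samples would then read lowest, blurring or mimicking an effect of obesity.

Inhibitors and faster handling come too late for banked material, but human plasma suggests another remedy. There, ApoF slowly leaves LDL at −80°C and reappears near 96 kDa, while the 470 kDa HDL-associated pool seems stable. Adding the LDL and 96 kDa peaks estimates the original amount.

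Whether macaque plasma behaves likewise needs checking. Profile fresh and old samples from comparable animals, assaying all fractions from before LDL until past albumin. Look for a smaller species, confined to old plasma, that accounts for LDL's loss while the HDL-associated pool holds steady. If it appears, add it to the LDL peak and compare these reconstructed values between groups matched for storage time.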